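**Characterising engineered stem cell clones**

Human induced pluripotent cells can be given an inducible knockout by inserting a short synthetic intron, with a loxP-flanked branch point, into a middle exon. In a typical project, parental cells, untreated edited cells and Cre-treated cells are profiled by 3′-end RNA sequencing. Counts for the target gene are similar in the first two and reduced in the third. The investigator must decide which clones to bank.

The customary test is to compare gene-level counts, but reads from a transcript's tail say nothing about the edited exon. The synthetic donor can bypass its own acceptor and use that of the following native exon. The resulting RNA lacks the host exon's downstream segment, yet is counted like any other. Where this occurs, it affects a fraction of messages before recombination and virtually all after it.

Clones are therefore assessed by qPCR across the boundary between that segment and the following exon, alongside a distant junction. For each assay, subtract the reference gene's Ct from the target's, then subtract the corresponding parental difference to obtain ΔΔCt. Percent expression is 100 × 2^(−ΔΔCt). A selective deficit at the nearby boundary suggests skipping, which is confirmed by amplifying from the preceding exon to several later ones and sequencing even faint products.

Bank clones in which the segment's length is not a multiple of three and its omission creates an early stop, and verify protein loss after Cre. Some synthetic introns appear harmless while others disrupt expression. Because the prevalence of skipping is unknown, every insertion requires its own examination.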